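Dear student,

A hexane wash is meant to rid a tissue extract of fat, leaving other lipids in aqueous methanol for analysis. But ceramides are greasy enough that some follow the fat down the waste funnel, and their signal drops. Any purification can take the part of your target that most resembles the rubbish.

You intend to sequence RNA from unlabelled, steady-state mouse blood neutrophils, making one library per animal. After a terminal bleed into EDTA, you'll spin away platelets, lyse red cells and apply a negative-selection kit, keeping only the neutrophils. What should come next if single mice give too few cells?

Your method also rejects material wholesale, so ask which neutrophils could pass for rubbish. The magnet is your hexane, and attached platelets probably do what greasiness does for ceramides. Mouse neutrophils often carry them, even after spinning, and recovery is lower for it. You might end up pooling animals needlessly.

Try depleting platelets before the bleed. With ethical clearance, give anti-GPIbα intravenously at about 2 µg/g the previous day, and handle the mice gently. Look for a platelet drop exceeding 90% by CD41. What little evidence exists suggests more than double the yield, with no reported downstream effect. Before committing, check against isotype-treated mice that you recover a larger share of the starting neutrophils, with activation markers and expression profiles undisturbed.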